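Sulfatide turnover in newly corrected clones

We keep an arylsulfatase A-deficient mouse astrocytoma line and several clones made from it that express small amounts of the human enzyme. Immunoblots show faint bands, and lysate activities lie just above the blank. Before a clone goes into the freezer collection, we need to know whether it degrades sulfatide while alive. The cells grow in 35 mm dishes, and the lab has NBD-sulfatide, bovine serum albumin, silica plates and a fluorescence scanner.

A product band appears only when substrate enters a cell, is cleaved, and yields something that ends up in your extract. Albumin delivers sulfatide poorly, and most labeled products leave the cells, so albumin loading followed by cell extraction can make an active clone look negative. Deliver the lipid with a transfection reagent and analyze the medium.

1. **For each subconfluent dish, dissolve 5 nmol dried NBD-sulfatide in 1.5 µL methanol and mix with 1.5 µL FuGENE HD.** Like DNA, the anionic lipid probably forms positively charged complexes that bind cells. Expect three to four times the uptake albumin gives. Other reagents may load less or harm more.
2. Add the mixture to phenol red-free culture medium, which lowers background, and incubate for 6 hours at 37 °C. Include wild-type cells, which should release products, and the deficient parent, which should release almost none.
3. Check for fluorescent perinuclear vesicles, because extracts also count surface-bound lipid. Label can reach the Golgi within about four hours even without enzyme, so that pattern does not prove correction.
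4. Wash to remove free substrate, then chase for 18 hours in fresh medium.
5. **Save the chase medium, since it holds most of the product.**
6. Concentrate its lipids on a conditioned C18 column. Wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry.
7. Redissolve and separate on a silica plate in chloroform/methanol/acetic acid (190:9:1). Identify bands against NBD-labeled sulfatide, galactosylceramide and fatty acid.
8. Scan at about 473 nm excitation and 537 nm emission. Look for galactosylceramide, because fatty acid alone can arise without arylsulfatase A.

Evidence for the size of the loading gain is thin, and the best complexing time, serum content and reagent ratio are unsettled. Pilot these beside albumin, comparing viability and cell-associated NBD-sulfatide per milligram of protein.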